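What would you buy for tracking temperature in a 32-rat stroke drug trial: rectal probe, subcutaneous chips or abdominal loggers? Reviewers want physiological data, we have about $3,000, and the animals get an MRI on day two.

I'd buy subcutaneous temperature chips and a reader, and use a rectal probe with a feedback pad during surgery. At roughly $10 to $20 per chip and $1,000 to $2,000 for a reader, that should fit, though get quotes. Chips let you check for drug-induced cooling or stroke fever without restraining the rats.

The MRI decides the purchase, so get the manufacturer's conditions for your field strength and your facility's approval first. Chips usually contain ferrite and distort nearby images. Implant over the rump or flank, far from the brain, and test one with your actual sequences, especially diffusion, confirming that it still reads afterward.

Implant a week ahead and compare against rectal readings, since subcutaneous values run lower and respond to heating pads. Read at baseline, every 15 minutes for two hours after waking, every 30 to 60 minutes until six hours, around each dose, and then twice daily at fixed times. The early readings matter because even controls can cool by 2 to 3°C within an hour of waking from isoflurane, and cooling protects the brain. Keep cages half over a 37°C mat for those six hours, and report actual temperatures, since matching groups may all be cold.

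If chips fail the MRI test, a rectal thermometer on a similar schedule costs a few hundred dollars and is widely accepted, although handling raises readings. Abdominal loggers are best for continuous overnight data, but they add a surgery, would probably exceed your budget, and often cannot be scanned. To check your recovery warming, or if you suspect the drug alters temperature, put a few in a separate, unscanned cohort.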